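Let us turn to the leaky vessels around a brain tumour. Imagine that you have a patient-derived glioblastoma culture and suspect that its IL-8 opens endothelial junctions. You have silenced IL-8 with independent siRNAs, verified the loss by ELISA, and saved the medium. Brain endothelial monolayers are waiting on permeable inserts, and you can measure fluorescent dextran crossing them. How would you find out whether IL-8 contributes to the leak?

Your first instinct is probably to pipette each medium straight onto the inserts. Consider what happens if the cells are receiving far more stimulus than they need.

Write the response as C/(C + EC50), where C is ligand concentration and EC50 is the concentration giving half the maximum. For illustration, start at 100 times the EC50. Removing 90% takes you from 99% of maximum to 91%, which you could easily miss. Dilute both media twentyfold, and the same calculation gives 83% versus 33%. Other permeability factors can obscure the loss further.

So begin by titrating control medium through neat, 1:5, 1:20, 1:50 and 1:100, onward until leakage declines. Around 1:20 is a reasonable first guess, although it rests on one cell pairing and your own curve must decide. Commit to a point just beneath the plateau, dilute both media equally in serum-free medium, and read 40 kDa FITC-dextran passage after about an hour. Check that restoring IL-8 restores the leak. You will then have shown a contribution at that dose, leaving its necessity inside a tumour open.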